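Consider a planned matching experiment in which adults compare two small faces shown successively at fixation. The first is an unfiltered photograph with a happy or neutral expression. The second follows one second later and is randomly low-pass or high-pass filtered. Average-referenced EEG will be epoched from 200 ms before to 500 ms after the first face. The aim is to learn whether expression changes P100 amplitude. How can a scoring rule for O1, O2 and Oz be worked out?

Let a(t) and b(t) be the two condition averages at an electrode. With equal weighting, the collapsed waveform is c(t) = [a(t) + b(t)]/2. A positive peak in c does not imply one in both a and b, since a large positive term can outweigh a negative one.

This matters when adults' average-referenced responses are evoked by small, central high-pass faces, which can peak negatively at O1, O2 and Oz. All conditions are then measured at PO7 and PO8. Laboratories differ on those responses, including their relative size and timing, so polarity is checked in one's own data.

Here, however, the epoch ends 500 ms before any filtered image appears. Both a and b are responses to unfiltered faces, which give the ordinary positive occipital P100. With shared sign and similar timing, c represents both.

The conventional rule follows. Confirm the two peaks in the routine condition plots, then use c to set one window, starting from 60 to 140 ms and widening it for both if a peak touches an edge. Extract each expression's positive peak at O1, O2 and Oz.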